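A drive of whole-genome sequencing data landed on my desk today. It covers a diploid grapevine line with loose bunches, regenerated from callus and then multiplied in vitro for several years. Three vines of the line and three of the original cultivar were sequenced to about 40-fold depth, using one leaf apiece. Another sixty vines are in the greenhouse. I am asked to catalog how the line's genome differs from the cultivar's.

A quick catalog of changes common to all three vines could omit the line's predominant deletion. Culture can leave vines with different deletions or mixtures of cell lineages, and I may have sampled one unusual vine. Merging reads also misleads, because intact samples supply the missing allele. Here is my plan.

1. I will select sites heterozygous in all three parental vines, starting with depth above 10 and more than five reads per allele.

2. Most importantly, I will compare each derived vine with that baseline on its own. I will plot allele fractions along chromosomes, inspecting short consecutive runs as well as broad windows. Neighboring sites provide the corroboration. Comparisons among parental vines set the background, since differences among derived vines may be real.

3. Within each run, I will restore sites removed by SNP-cluster filters and check normalized depth. Losing one of two copies in every cell should eliminate heterozygosity and roughly halve coverage.

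4. I will allow partial loss. If a proportion f of cells has the deletion, the affected allele's expected fraction in a diploid is (1−f)/(2−f), or 1/3 when half the cells carry it. I will label regions as shared or specific to one vine and keep both kinds.

5. I will genotype a couple of sites per region across the greenhouse vines, including roots, stems and leaves, with parental controls. Counting carriers gives prevalence, while comparing organs reveals chimerism. Three leaves cannot settle either question.

6. I will list point markers separately, requiring presence in all three vines and absence from related cultivars, then validate them in independent plants.

This line may prove uniform, and the individual plots and wider survey will tell me. Either way, the catalog will not establish what loosens the bunches.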